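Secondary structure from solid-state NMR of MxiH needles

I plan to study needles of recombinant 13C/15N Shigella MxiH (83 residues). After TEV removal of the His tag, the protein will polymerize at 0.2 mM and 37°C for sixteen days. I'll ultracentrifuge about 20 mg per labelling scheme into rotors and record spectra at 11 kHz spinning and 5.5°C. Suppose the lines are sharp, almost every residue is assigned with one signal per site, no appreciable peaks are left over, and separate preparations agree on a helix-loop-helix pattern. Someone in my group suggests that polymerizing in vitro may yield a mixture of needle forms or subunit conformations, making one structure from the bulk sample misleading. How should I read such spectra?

If your structure turned out to be wrong despite such spectra, the cause would have to be something they cannot see. A substantial second conformation is a poor candidate. Carbon and nitrogen shifts are sensitive to backbone angles and packing, so distinct forms would give doubled peaks, broad lines or unassigned signals. You have none of these, and separate preparations agree.

What could hide is a minor form, roughly below 5 to 10% depending on sensitivity, or mobile or disordered material that gives little resolved signal. Neither would alter the shifts of the dominant ordered form. Needles with different packing but nearly identical shifts could also escape notice, but they would share the same secondary structure. The remaining possibility is that polymerization reproducibly selects a single form unlike the native needle. Your spectra cannot exclude that, although helix-loop-helix is the expected fold for this family, making a large difference unlikely.

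I would read the spectra as showing one dominant, well-ordered subunit conformation, and report the helix-loop-helix structure for your in vitro needles. Your colleague's concern was reasonable beforehand, but one sharp set of signals is strong evidence against it. Comparison with native needles is needed only if you want to claim identical assembly in the bacterium.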